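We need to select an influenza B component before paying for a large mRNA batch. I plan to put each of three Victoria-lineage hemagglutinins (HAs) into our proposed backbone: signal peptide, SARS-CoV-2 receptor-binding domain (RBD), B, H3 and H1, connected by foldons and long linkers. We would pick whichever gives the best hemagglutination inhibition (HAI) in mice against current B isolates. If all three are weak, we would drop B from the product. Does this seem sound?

Change the backbone before using it to choose. An RBD ahead of B–H3–H1 can lower mouse HAI against both B and H3, even with your foldons and linkers. This is known for one Victoria strain, and your three may be affected to different degrees. Your ranking could partly reflect tolerance of second position, and three weak results could make you abandon a useful component.

1. Rebuild every candidate as signal peptide, B, H3, H1 and RBD, with T4 foldons and long glycine-rich linkers. This matters most. It avoids both losses in the known case, and you can use it without settling whether folding, masking or assembly is responsible.

2. Make a matching B–H3–H1 control for each candidate. The benefit of C-terminal addition is known for just one RBD, so confirm it with yours.

3. Give mice 12 µg of the full chain or 6 µg of its HA-only control in lipid nanoparticles on days 0 and 21. Define an unacceptable titer loss in advance, and size the groups so that you can exclude it.

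4. On day 35, measure HAI against your B isolates, H3 and H1, as well as RBD-binding IgG. Swapping B changes a neighbor and a junction, so every component needs reading. The IgG result will not establish protection against SARS-CoV-2.

5. If a full chain falls short, try 6 µg of its HA-only mRNA mixed with 6 µg of an mRNA encoding two linked RBDs. Budget for making and testing that extra RNA.

6. If something forces you to retain the original backbone, compare it with the B-first version for secretion, assembly and binding of conformation-sensitive antibodies. If they match, still compare day 35 HAI for every strain, and retain it only if a meaningful drop is excluded.

Hold the batch order, and choose your B component from constructs in which it leads.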